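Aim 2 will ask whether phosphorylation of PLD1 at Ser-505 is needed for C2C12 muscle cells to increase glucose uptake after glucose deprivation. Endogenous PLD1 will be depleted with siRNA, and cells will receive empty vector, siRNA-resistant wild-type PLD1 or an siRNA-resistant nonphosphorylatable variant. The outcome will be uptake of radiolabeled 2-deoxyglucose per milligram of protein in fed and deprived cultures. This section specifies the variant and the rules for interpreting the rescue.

The conventional choice would be S505A, with a failed rescue taken as proof that phosphorylation is needed. However, alanine at this residue appears to eliminate basal lipase activity, an effect that has not been firmly documented. An inactive lipase could fail to rescue whatever the role of phosphorylation, leaving the aim unanswered.

We will therefore use S505Q. Glutamine prevents phosphorylation by AMPK while preserving basal lipase activity in HEK-293 cells. In C2C12 cells, this variant supports basal glucose uptake about as well as wild type but loses most of the increase on deprivation.

The analysis will proceed in the following order.

1. We will sequence each construct in full, verify the knockdown, and confirm by immunoblot that wild type and variant are expressed at similar levels.
2. We will measure lipase activity in fed cells, subtract the activity of knockdown cells carrying empty vector, and compare the constructs at matched expression. We will also compare basal glucose uptake. This is the deciding quality check, because it separates loss of regulation from loss of the enzyme's function.
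3. We will confirm that deprivation induces Ser-505 phosphorylation in wild type and that the variant lacks this signal.
4. We will calculate deprived minus fed uptake for each group within each independent experiment. The primary comparison will be the difference in that increase between wild type and S505Q, with a confidence interval. Absolute uptake will be shown alongside it.

Any additional phosphosite will be mutated to alanine by default and subjected to step 2. If independent clones are inactive despite normal expression, we will test glutamine beside alanine, since its benefit at other positions is not established.

We will attribute a reduced uptake response to loss of Ser-505 phosphorylation only if wild type restores the response and S505Q retains basal function. If either condition fails, we will report the rescue as uninterpretable.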